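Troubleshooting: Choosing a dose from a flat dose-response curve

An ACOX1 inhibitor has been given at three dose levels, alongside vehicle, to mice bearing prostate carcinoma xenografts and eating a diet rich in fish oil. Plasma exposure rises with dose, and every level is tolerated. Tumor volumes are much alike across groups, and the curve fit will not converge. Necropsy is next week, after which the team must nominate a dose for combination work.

**Possible cause:** Volume may be missing the response. Under this diet, inhibiting ACOX1 can leave a full-sized mass that holds fewer cancer cells, with the space seemingly filled by liquid, necrosis and perhaps stroma. Choosing the lowest dose because all doses look equal could carry an inadequate one forward. Switching to excised weight is unlikely to solve this.

**Remedy:** Fit the curve to the amount of living carcinoma.

1. Amend the analysis plan now to make viable burden the main outcome. Continue caliper checks for welfare limits.
2. Harvest every group after an equal time on treatment. Photograph and weigh each mass, cut it in half, drain it by a standard routine and reweigh it. Record the loss as fluid.
3. Gently fix and embed full cross-sections, then sample a minimum of three equally spaced levels.
4. Label pan-keratin, vimentin and nuclei, and map necrosis on adjacent H&E. Substitute a human-specific marker if the line loses keratin.
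5. Image the sections from edge to edge, with dose concealed and thresholds locked. This is essential, since tidy fields overrepresent surviving cancer.
6. Measure the area of keratin-positive cells with intact nuclei outside necrotic zones. Ignore skin and stained debris, and list vimentin-positive, keratin-negative stroma separately.
7. For each mouse, calculate burden = drained weight × viable cancer area ÷ total tissue area. The total includes necrosis and stroma but no tears or drained spaces. Show the weight and fraction too.
8. Compare log burden at each dose with vehicle, refit the curve and select the dose from that fit.

**Verification:** Audit the scoring by hand at every dose, and track damaged sections by group without simply dropping them. How much volume understates the response is not established, so check whether fluid, necrosis or stroma accounts for any gap. If burden also matches vehicle, no dose has demonstrated efficacy.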